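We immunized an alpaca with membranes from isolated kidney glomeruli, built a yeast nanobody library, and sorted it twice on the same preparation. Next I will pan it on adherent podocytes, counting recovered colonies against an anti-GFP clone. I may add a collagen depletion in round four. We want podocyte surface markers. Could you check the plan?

Glomerular membranes carry extracellular matrix, so matrix binders may outnumber your surface binders. Podocytes deposit matrix too, so both kinds will beat the anti-GFP clone, and collagen lacks most matrix antigens.

Decellularize podocyte cultures without enzymes. In every round, including the first, rock the yeast on this matrix for two hours at 4°C, then move unbound yeast onto live podocytes. Calculate recovered over applied yeast for each substrate. Continue until cell recovery clearly exceeds both matrix recovery and your control. Evidence for this approach is limited, so retest individual clones on both substrates.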